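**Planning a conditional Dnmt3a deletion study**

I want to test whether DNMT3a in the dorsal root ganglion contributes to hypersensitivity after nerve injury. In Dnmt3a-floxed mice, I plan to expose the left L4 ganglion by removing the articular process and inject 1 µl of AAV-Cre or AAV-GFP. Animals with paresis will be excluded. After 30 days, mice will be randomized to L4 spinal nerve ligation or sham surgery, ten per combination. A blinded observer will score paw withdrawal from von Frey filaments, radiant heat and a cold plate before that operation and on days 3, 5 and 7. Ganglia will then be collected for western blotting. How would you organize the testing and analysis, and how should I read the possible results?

Spinal nerve ligation and ganglion injection were developed largely in rats, and they rely on the chosen segment supplying the hind paw and on a ganglion large enough to inject and assay. The first condition transfers well, because the mouse sciatic nerve arises mainly from L3 and L4, making L4 the appropriate counterpart of rat L5. Vertebral counts vary, so the level should be confirmed at dissection.

Size matters more. Some of the 1 µl will escape a mouse ganglion, and untransduced neurons and glia will retain DNMT3a. This would defeat the experiment only if few neurons recombined, which is unlikely after slow, direct injection of a neurotropic serotype and 30 days of expression. Expect partial loss on the blot, and plan to pool roughly three or four ganglia per sample.

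Removing the articular process could itself sensitize the paw, but it would have to leave thresholds near the floor to hide the ligation effect. A month of recovery makes that unlikely, and all groups share the procedure. A baseline before injection will reveal any lasting shift.

The design is sound. Habituate the mice and test both paws in the order von Frey, heat, then cold, with rests between. Fit each outcome with a mixed model of virus, surgery and day, with mouse as a random effect. The main contrast is whether the ligation-minus-sham change from baseline is smaller with Cre, with one endpoint, such as day 7 mechanical sensitivity, named as primary. For blots, the pool is the unit.

Blunted hypersensitivity with reduced DNMT3a and unchanged shams supports a contribution to its early development. Altered Cre shams suggest an effect on basal sensation or of Cre itself, separable by injecting non-floxed mice. Equal hypersensitivity despite clear depletion argues against a major requirement in the transduced cells, whereas without depletion it is uninformative.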